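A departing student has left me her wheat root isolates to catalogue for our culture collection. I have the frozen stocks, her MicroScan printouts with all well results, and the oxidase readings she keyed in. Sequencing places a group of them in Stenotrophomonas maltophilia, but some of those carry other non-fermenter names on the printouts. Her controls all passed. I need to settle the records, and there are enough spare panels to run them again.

New panels could just reproduce the wrong names if I use her oxidase swabs again. Some products read S. maltophilia as positive where others don't, and that single entry can shift the biotype to another species. Her Pseudomonas aeruginosa and Escherichia coli controls would pass either way.

I'll look first at whether the mismatches were entered as positive. Then I'll borrow another brand and test both on the controls and about ten known S. maltophilia from elsewhere, using shared overnight blood agar cultures and each brand's stated timing. I'm deciding now that the product which reads those negative, yet detects Pseudomonas, wins any disagreement.

Next I'll retest her isolates and recalculate with her well results untouched. A return to S. maltophilia at 85% or above points to the oxidase entry. I mustn't type "negative" just because of the sequence, and a positive on both brands stays, as some strains truly are positive.

Little evidence exists on how common this is, so I'll record our disagreement rate, along with lots, both readings and the old and new names.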